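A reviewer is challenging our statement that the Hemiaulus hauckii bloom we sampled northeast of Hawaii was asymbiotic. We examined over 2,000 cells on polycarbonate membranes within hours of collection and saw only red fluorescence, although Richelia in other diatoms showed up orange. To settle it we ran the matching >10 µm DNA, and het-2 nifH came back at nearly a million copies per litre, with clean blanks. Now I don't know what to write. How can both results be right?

Both can be right, because your microscopy tested for orange fluorescence and the qPCR tested for the symbiont's DNA. Most likely the H. hauckii contained Richelia. In blooms in that region they can fluoresce only red, like the chloroplasts, and optical interference from the membrane can hide them even when nearly every host is colonised. I would withdraw "asymbiotic". Examining 2,000 cells doesn't help if all share the same detection problem, and Richelia in other diatoms stay orange, so they can't validate your zero.

Two other explanations deserve a check:

- The signal came from other hosts, especially H. membranaceus, or from detached trichomes. Compare it with the Richelia you counted per litre. Each trichome has several cells and may carry many genome copies, so allow for tens to hundreds of copies apiece. If visible trichomes still fall far short, hidden symbionts are the better explanation.
- The assay picked up related Richelia, since het-1 and het-2 assays can cross-react. Test it against a het-1 standard, or sequence a longer nifH fragment.

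Do the arithmetic first, including copies per H. hauckii cell, as it needs no new samples. Then re-examine any stored material on glass at 400 to 1000× with green excitation and a DNA stain, cracking some cells to look for trichomes with terminal heterocysts, whatever their colour. Preserved cells may not reveal them, so a negative won't settle it. FISH, or PCR on picked and rinsed chains, would tie the symbiont to this host most convincingly. Next cruise, score prevalence in live cells gently crushed on glass, and use the membranes for host counts.

If no material remains, you could write:

"No orange phycoerythrin fluorescence was observed in more than 2,000 H. hauckii cells on membranes, although it was evident in Richelia within other diatoms. However, het-2 nifH approached 10⁶ copies per litre in the >10 µm fraction. This is consistent with red-fluorescing symbionts in H. hauckii that escaped detection on membranes, but bulk DNA cannot establish host identity or the proportion colonised."

Thank the reviewer and include the qPCR in the revision. Also revisit any conclusion that relied on the bloom lacking symbionts, particularly its nitrogen source, bearing in mind that gene copies alone don't demonstrate active fixation.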